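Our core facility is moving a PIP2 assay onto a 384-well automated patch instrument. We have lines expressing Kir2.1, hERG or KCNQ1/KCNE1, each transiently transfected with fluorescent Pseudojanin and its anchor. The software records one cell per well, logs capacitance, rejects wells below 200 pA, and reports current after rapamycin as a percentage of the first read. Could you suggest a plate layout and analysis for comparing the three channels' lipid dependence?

Put phosphatase-dead controls on every plate and disable the amplitude filter. Pseudojanin acts during culture, before recruitment. It can leave almost no KCNQ1/KCNE1 current while sparing Kir2.1 and hERG baselines. Your software would reject those suppressed wells or call their remnants 100%. Labs report differing outcomes, so verify this for each line.

1. Allocate columns to channel only, dead enzyme with anchor, active enzyme with anchor, and enzyme alone.
2. Sort transfected cells by fluorescence before loading. Filter wells on seal and access quality, aiming for 10–25 usable wells per condition.
3. Take the first read two minutes after whole-cell access, without rapamycin, and export pA/pF.
4. For each channel and voltage, calculate basal inhibition as 1 − (mean test density / mean dead-control density). Use the other columns to assess transfection and anchor effects.
5. Where baselines agree, compare rapamycin percentages with simultaneous dead controls. Elsewhere, report the initial deficit and flag percentages as describing residual current.

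For a nearly silent line, try briefer expression and repeat this check.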